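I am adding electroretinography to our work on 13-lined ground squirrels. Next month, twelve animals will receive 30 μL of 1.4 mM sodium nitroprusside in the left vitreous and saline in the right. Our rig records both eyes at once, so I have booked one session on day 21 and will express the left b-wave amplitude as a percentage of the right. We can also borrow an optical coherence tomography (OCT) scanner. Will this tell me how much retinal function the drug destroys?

That percentage could make a squirrel with two injured retinas look healthy. At this dose, nitroprusside can also damage the saline-injected eye, shrinking your denominator. If both amplitudes halve, you will read 100%.

1. Randomly assign some squirrels to saline in both eyes, matching age and season. These animals supply your unexposed reference.
2. Book a recording before injection, and repeat it on day 21 with identical anesthesia, adaptation, and flashes.
3. For every eye, compute loss as 1 − final amplitude/initial amplitude.
4. Average the two eyes of each saline-only animal. Subtract that group's mean loss from the mean loss in nitroprusside eyes to obtain the drug effect.
5. Repeat the subtraction for the treated animals' right eyes, and report it as a second outcome. Never use their decline to adjust the left eyes, since it may be drug injury too.

The evidence for damage in the opposite eye is limited and structural, so its functional size is uncertain. Borrow the scanner for both visits and have a masked reader look for outer retinal lesions on each side.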